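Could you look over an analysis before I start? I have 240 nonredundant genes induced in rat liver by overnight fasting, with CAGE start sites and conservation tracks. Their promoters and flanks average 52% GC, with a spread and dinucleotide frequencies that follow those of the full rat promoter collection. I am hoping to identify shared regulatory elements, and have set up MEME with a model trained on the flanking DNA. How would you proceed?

A motif stands out only to the extent that it occurs more often than the background predicts. In an unusually AT-rich gene set, a local model predicts so many AT-rich matches that real sites can be overlooked, and it pays to merge results from local and genome-wide promoter models. Your set has the same makeup as rat promoters generally, so those models would be nearly interchangeable. Keep the one you have.

1. Begin with the 200 bases before each CAGE start, then extend to 500, bearing in mind that extra sequence can dilute a signal.
2. Mask the strongest motif and search again for weaker ones.
3. Match the results to a database of binding matrices, and see whether expected fasting regulators, such as PPAR alpha or CREB, are represented.
4. Validate candidates by their excess over dinucleotide-preserving shuffles, their concentration near start sites and their conservation, allowing for multiple testing.

Treat an absent motif cautiously, because rare or degenerate sites can escape any search.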